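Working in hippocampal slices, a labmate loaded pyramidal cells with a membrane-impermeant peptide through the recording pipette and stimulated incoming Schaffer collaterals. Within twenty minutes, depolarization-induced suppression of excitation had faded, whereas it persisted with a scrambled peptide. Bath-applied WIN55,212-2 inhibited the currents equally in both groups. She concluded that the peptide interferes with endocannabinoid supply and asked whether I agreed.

I agreed. A normal WIN response can conceal weakened CB1 signaling when a treatment reaches the presynaptic terminals, probably because strong agonists need few receptors. Findings on that vary between labs, so after such treatments it is worth checking with 2-AG and THC.

Her peptide, however, was confined to the postsynaptic cell during a brief recording. The receptors sit on other neurons' terminals and were never exposed. WIN is an adequate routine control here, and she can go ahead and investigate endocannabinoid production or release.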